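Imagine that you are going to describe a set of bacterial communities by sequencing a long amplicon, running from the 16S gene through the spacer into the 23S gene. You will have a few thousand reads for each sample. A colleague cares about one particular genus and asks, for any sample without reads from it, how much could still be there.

Many of you will answer three divided by the number of reads. That handles bad luck in sampling, provided the organism has a fair chance of being counted. With these amplicons, however, a genus can make up a large part of a community and get no reads at all. The same workflow can even detect it in other samples, so those positives don't rescue your calculation.

How common is this? We don't know. It rests on very little data, and laboratories don't all get the same result, which is why you test yours.

Take a mock community that includes your colleague's genus and run it through everything, in duplicate. Compare the reads with the known sequences before and after filtering, including the unassigned reads. If your processing throws the genus away, correct it and try again.

When both profiles show all the members at roughly the right levels, quote your usual limit for those strains. When they don't, or your mock lacks the genus, say "not detected by this workflow". Offer a number only after an independent assay, such as targeted qPCR, supports it.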